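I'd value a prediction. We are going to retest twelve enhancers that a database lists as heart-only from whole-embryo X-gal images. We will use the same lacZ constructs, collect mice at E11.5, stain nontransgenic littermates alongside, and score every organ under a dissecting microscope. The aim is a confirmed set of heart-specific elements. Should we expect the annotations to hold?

Endogenous galactosidase is what people generally ask about, but your littermates will reveal any such background.

I am more concerned that you are checking an observation from the same vantage point that produced it. Anything obscured by a tissue's own colour, or confused with an adjacent structure, is liable to be obscured again, so an omission can replicate very well.

I therefore expect you mostly to agree with the database, and the heart activity should be real. The word "only" is less secure. Liver staining can escape notice in apparently clear-cut E11.5 embryos, probably because the liver is blood-coloured and directly beneath the heart. Your confirmed set could include enhancers active in both, though nobody knows the miss rate well enough to say how many.

To establish specificity, section embryos for all twelve. Have them dehydrated in ethanol and infiltrated through rising paraffin:alcohol mixtures, with no xylene, as that can wash out the product you are seeking. View 5 µm sections of heart and liver without counterstain, using haematoxylin and eosin to identify tissue. Look for blue within liver cells, including erythroblasts, on at least two sections, and keep each liver negative provisional until this is done.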